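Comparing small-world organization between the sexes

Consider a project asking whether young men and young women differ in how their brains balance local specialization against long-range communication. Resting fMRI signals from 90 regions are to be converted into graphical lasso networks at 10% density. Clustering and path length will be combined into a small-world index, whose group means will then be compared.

The usual instinct is to let partial correlation handle brain-wide fluctuations, perhaps with the global signal as an additional node. In young-adult, 90-region networks, however, global metrics track head movement at about 5–25% density, with or without that node. Unequal movement could therefore mimic a sex difference.

Instead, regress each regional series on the mean of all regions and fit the residuals, which weakens the dependence. Because this does not necessarily improve accuracy, report the sex comparison both with and without regression, giving the index's correlation with mean framewise displacement for each.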